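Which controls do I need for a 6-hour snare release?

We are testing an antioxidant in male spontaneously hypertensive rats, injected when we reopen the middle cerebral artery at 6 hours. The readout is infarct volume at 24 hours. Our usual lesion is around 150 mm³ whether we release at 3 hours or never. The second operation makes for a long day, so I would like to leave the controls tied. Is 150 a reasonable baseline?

**Best answer:** Plan on something nearer 225 mm³, and reopen your vehicle controls at 6 hours too.

Your 3-hour figure tells you that rescue is over by then. It cannot tell you what blood will do on returning to tissue that has been ischemic twice as long. In this preparation, release at 2 to 4 hours tends to match a permanent tie, while release at 6 can produce about 1.5 times the volume. Leakage through a damaged blood-brain barrier is a possible, unproven reason.

Suppose your antioxidant brought 225 down to 150. With only tied controls, you would conclude that it did nothing.

So run drug with release, vehicle with release, and permanent occlusion together. The first two test the drug, and the last two test reopening. Watch the vessel refill, keep anesthesia and feeding alike, and time every endpoint from the initial tie.

Not every lab sees this increase, and the estimate rests on little data. Check it with a small untreated pilot before committing your compound.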